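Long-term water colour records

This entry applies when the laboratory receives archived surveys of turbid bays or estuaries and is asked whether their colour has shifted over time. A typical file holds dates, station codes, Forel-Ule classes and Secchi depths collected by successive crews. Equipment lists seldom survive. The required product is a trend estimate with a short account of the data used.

Turbid water with no equipment list leaves open whether crews carried both the Forel (1-11) and Ule (12-21) sets. Adding Ule partway through creates apparent browning from values that all look valid.

1. Check for separate Ule numbering, then blank values outside 1-21. Postpone outlier screening, which could discard correct early highs.
2. Tabulate yearly maxima and shares of blanks, 11s and classes above 11. Capped readings may collect at 11 or go unrecorded.
3. Repeat for Secchi depths up to 2 m, where a cap shows best. This cutoff is only a guide, so adjust it to where Ule classes are common in full-scale years.
4. Calculate n × p, the year's turbid sample count times the comparable full-scale share reaching 12. Almost none observed against many expected indicates probable capping, even without paperwork.
5. Exclude capped periods whole, because dropping only turbid rows favours clear water. Fit from the start of consistent Ule use, or analyse Secchi depth if too little remains.
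6. Compare periods at matched transparency, station and season, since the cap is inferred. Report the trend before and after exclusion.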